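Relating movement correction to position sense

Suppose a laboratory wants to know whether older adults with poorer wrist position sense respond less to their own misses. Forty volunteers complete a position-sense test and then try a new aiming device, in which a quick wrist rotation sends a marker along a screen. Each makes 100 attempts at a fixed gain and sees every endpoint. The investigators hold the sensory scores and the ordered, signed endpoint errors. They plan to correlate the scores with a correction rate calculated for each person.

An error series from an unfamiliar device contains two phases: learning the mapping, and then correcting self-generated error around a stable aim. Errors in the first phase are large and share a sign, so they dominate a whole-series regression and reduce the rate, potentially by nearly half. If people with poor position sense also start with worse guesses about the gain, a correlation can appear even when everyone corrects alike. Fitting a constant-rate state-space model does not automatically remove this problem.

Each person's steady state must therefore be isolated before anything is correlated.

1. Fit an intercept-only robust regression, with bisquare weights, to the last ten signed errors.
2. Calculate the width of the 95% confidence interval for this mean as 2·t(0.975, n−1)·SE, where n is the number of trials.
3. Add the preceding trial and refit, continuing until all trials are included.
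4. Select the window with the narrowest interval. Additional stable trials tend to narrow it, whereas learning trials widen it.
5. Within that window, robustly fit e[t+1] − e[t] = b0 + b1·e[t]. Record −b1, its confidence interval and the trials used.
6. Plot the errors with the window marked and confirm that they are flat and near zero. A window is returned even for someone who never stabilized, so distrust very short ones and check that a somewhat later start gives a similar rate.
7. Compare the rate with rates from shuffled errors in the same window. Independent noise yields about one, so the rate is an index and should not be read as a fraction corrected.
8. Correlate the steady-state rates with the sensory scores, remembering that imprecise rates tend to weaken a correlation.

The window rule is supported mainly by simulations. As a check, repeat the analysis with each person's last thirty trials, which should give similar rates, usually with wider intervals. Do not apply the procedure to blocks containing catch-trial perturbations, because these restart learning.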